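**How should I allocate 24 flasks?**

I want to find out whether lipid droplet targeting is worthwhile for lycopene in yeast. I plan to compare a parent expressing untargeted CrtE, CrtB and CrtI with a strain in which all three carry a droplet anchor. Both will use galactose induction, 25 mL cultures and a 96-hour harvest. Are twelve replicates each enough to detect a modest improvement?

**Best answer**

Before counting flasks, notice that your treatment loads three things onto one finite support. Where capacity is limited, adding one occupant can evict another, so a benefit and a loss get averaged together. Developmental biologists meet this when an extra, permanently active receptor reduces signaling in a fly wing, probably because it ties up a partner shared with the resident receptor.

In your cells, CrtE and CrtB might take droplet space from CrtI, which acts on oil-soluble phytoene. Twelve replicates could then give a very precise "no improvement" for a strategy that works.

Anchoring everything can produce far less than anchoring the best enzyme, probably through crowding. I would use six flasks each for the parent, inward-facing CrtI alone, cytosol-facing CrtI alone and cytosol-facing CrtE alone, with the remaining enzymes untargeted. Check droplet localization under the microscope, and plan for gains of around twofold or less. Reserve a second round for combining whichever fusions help. Reports on co-anchoring are mixed, and it may cost you nothing, so that round needs the best single fusion as a comparator as well as the parent.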